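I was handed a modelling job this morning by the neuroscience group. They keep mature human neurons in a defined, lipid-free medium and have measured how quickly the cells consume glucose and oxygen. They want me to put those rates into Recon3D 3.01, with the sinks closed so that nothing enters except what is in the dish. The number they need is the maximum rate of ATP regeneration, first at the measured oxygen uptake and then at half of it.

This model and medium make me pause, because together they give zero growth once sinks are closed. Biomass needs phospholipids carrying Rtotal, Rtotal2 and Rtotal3, and those generic chains cannot be made from real ones. For a growth prediction, I would first pool real acyl-CoAs into Rtotal-CoA and let the three forms interconvert.

But my objective here is ATP turnover. Glycolysis, the citric acid cycle and oxidative phosphorylation consume no generic acyl groups, so I can use the network as it comes.

I will close sinks and demands, restrict uptake to the medium, and enter the measured glucose and oxygen limits. I will leave the cytosolic ATP hydrolysis reaction open as my objective and make sure no biomass reaction has a positive lower bound. As always, I will first check that ATP production is zero with all uptake shut. Then I will maximise it at both oxygen limits and report the values as capacities, since the neurons may be running below them.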